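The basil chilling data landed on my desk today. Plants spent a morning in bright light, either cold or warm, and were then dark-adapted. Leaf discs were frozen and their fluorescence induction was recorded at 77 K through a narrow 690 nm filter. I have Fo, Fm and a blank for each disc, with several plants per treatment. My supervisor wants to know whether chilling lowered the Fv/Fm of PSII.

Before I start, could these traces be mixing the two photosystems? That matters in frozen leaves when a far-red channel is taken to represent PSI, as in spillover measurements. PSII emission trails on past the PSI band and raises the apparent Fv/Fm there. Such work calls for locating the Fv/Fm minimum near 750 nm and fitting the PSII contribution that is left.

These recordings, though, were made at 690 nm, where the emission is essentially all from PSII, and PSII is what I was asked about. No signal is being assigned to PSI, so I have no tail to remove. The ordinary calculation is right.

I will subtract the blanks, confirm that each trace reaches a plateau, and calculate (Fm − Fo)/Fm. Discs from the same plant will be averaged so that the plant is my replicate. Then I will report the difference between cold and warm groups with its confidence interval. If the chilled group is clearly lower, I can read that as a fall in PSII Fv/Fm.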